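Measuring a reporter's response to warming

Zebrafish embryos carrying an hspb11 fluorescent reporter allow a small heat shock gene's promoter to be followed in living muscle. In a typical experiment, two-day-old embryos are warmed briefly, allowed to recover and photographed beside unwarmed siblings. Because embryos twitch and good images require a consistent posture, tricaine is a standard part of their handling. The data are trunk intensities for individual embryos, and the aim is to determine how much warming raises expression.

Leave the embryos unanesthetized while they are warm, and immobilize them only for photography. Anesthetizing at the outset seems harmless if temperature acts directly on the promoter. However, this reporter appears to respond to the muscular activity caused by warming, and tricaine during just that hour produces a false negative.

Set up four groups of 20–30 embryos, combining heat or no heat with tricaine (about 640 μM) or none. Hold the heated groups at 37 °C for one hour in wells that permit movement, and verify that the unanesthetized embryos become more active. After 4–5 hours of recovery, immobilize all groups and image their trunks in the same orientation.

Fold induction equals the heated mean divided by the unheated mean for the same anesthetic condition. It should be greater than one without tricaine and approximately one with it.

Support for this behavior is confined to one line and one mild regimen. Use the same four groups before assuming that it holds for stronger heat, endogenous transcripts or hsp70 promoters.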